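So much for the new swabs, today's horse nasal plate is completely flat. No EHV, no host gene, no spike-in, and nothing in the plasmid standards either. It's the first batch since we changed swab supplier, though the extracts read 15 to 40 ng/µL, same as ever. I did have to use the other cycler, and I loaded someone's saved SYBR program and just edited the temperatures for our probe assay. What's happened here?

My best bet is that the borrowed program didn't record your probes' fluorescence. The swabs can't explain this, because the plasmid standards never touched them. Keep the plate and the extracts.

Open the run file and check that there is a read in every cycle, at the annealing/extension step. SYBR programs often read at 72 °C, so deleting that step can remove the read too. Then check the dyes, since a SYBR-only setting will miss HEX, Cy5 and the rest. FAM normally shows up in the SYBR channel, though, so if one of your flat targets uses FAM, dye selection isn't the whole story. Look at the raw traces, and turn off ROX normalisation if your mix has none. Some cyclers record every channel regardless, in which case reassigning the dyes may recover the run.

If the reads were right, check the times you inherited. Some hot-start enzymes need 10 to 15 minutes at 95 °C, and a fast program may also cut extension too short. The other candidate is a master mix missing its enzyme, primers or probes.

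The quickest way to separate these is to run a top standard and a no-template well on a 2 to 3% gel, opening them well away from your setup area. A band of the right size in the standard alone means amplification worked, and the fault is in detection or a missing probe. No band points to the cycling or the mix.

For the repeat, build a new probe program with every reporter selected and your validated settings, typically enzyme activation followed by 40 cycles of 95 °C for 15 seconds and 60 °C for 60 seconds with a read. Try fresh mix on a few standards and a blank first, or go back to your usual cycler, then rerun the extracts. Today's results are invalid rather than negative, and the host gene and spike-in on the repeat will tell you how the new swabs perform.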